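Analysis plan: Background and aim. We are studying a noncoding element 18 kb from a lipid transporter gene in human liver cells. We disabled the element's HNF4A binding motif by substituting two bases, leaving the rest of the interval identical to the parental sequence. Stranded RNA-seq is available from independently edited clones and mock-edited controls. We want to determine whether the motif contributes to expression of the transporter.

Rationale. We will use standard gene-level differential expression. Counts near a disabled locus can mislead when a deletion removes termination signals, allowing surviving promoters to send transcripts into adjacent genes. Our edit changes two bases in a transcription factor motif and removes no segment of DNA, so that concern does not call for a separate analysis.

Procedure. We will count uniquely mapped reads over exons on each gene's own strand and examine sample clustering for swaps and batch effects. Raw counts will enter DESeq2 with batch and genotype as terms. Each independent clone will be one replicate, since repeated cultures of a clone share its peculiarities. The transporter is the prespecified primary outcome, reported as a log2 fold change with a 95% confidence interval. Other genes will be tested at a 5% false discovery rate.

Interpretation. A consistent decrease across edited clones will support the conclusion that the motif promotes transporter expression in these cells. A wide interval spanning zero will be reported as inconclusive.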